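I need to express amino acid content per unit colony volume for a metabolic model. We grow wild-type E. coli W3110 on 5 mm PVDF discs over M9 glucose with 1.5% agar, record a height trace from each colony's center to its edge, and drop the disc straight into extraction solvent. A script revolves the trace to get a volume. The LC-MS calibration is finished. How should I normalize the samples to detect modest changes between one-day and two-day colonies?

Switch to a ΔfliC parent before harvesting, because your denominator assumes axial symmetry. Cells with flagella can travel across PVDF despite the hard agar below, making each colony uneven in its own way. Revolving a long radius then inflates the volume, while revolving a short one shrinks it. No LC-MS standard corrects that error.

Remove only the flagellin gene. There is no need to delete flu or fimA, and doing so could affect shape.

Next, grow both strains from isolated single cells and trace several radii at 24 hours. Proceed when the ΔfliC colonies are round and their traces agree within and between colonies. The gain in precision has not been quantified, so compare the volumes calculated from different radii to estimate your remaining error.

For each sample, calculate V = 2π∫r h(r) dr from center to edge, where h(r) is the outer surface height above the membrane at radius r. Divide the extracted amount by V, keeping harvest times tight. Do not substitute fluorescent volume, which misses the dark, anoxic interior.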